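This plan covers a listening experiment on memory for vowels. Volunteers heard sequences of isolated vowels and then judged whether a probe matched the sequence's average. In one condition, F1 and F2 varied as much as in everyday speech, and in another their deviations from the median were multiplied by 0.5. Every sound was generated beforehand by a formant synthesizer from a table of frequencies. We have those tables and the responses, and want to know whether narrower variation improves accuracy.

Most analysts would first compare accuracy between the conditions as labeled, and that is appropriate here. A nominal halving needs checking against output audio when software alters live speech, because errors in estimating and shifting formants can swamp the small deviations left over. These vowels were synthesized directly from specified frequencies, so no such estimation or shifting occurred.

We will therefore take variability from the stimulus tables, fit a mixed logistic regression of correctness on condition with listener intercepts and slopes, and report the odds ratio with its 95% confidence interval.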